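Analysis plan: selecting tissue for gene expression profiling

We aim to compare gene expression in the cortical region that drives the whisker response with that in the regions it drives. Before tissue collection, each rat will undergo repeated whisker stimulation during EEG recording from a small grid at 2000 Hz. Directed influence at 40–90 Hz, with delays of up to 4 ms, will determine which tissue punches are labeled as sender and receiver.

The expression comparison depends on labeling the sender correctly. At this sampling rate, a General Linear Kalman Filter with customary constants cannot resolve the driver from the second-place region when trials are fitted together. Goodness of fit can remain high, so mislabeled punches could go unnoticed.

Separate fits do identify the driver and its targets. We will therefore estimate one model per trial, with order eight and both adaptation constants at 0.02, and average the resulting squared partial directed coherence. The region with the greatest outflow will be collected as sender, and its strongest targets as receivers.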